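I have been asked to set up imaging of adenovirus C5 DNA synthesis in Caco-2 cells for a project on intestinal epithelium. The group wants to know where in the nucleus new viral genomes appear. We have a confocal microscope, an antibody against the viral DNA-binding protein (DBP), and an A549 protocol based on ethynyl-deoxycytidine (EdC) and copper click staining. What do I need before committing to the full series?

I need to know whether this host gives an EdC signal. In HEK293 and HER911 cells, adenoviral DNA replicates without becoming usefully labeled by EdC, despite the good results in A549. Those two lines call for 5-vinyl-2′-deoxyuridine (VdU), detected with the intercalating acridine orange–tetrazine AO-6MT. Neither XFD488-6MT nor 5-TAMRA-6MT can replace that dye. I don't know how Caco-2 behaves, so a pilot comes first.

During viral replication, I'll give separate infected coverslips 2.5 µM EdC or 50 µM VdU for 4 hours. Alongside them I'll run coverslips without analog, plus infected A549 cells pulsed with EdC. All get fixed, permeabilized, and immunostained for DBP. The EdC set and its blanks then get copper click, while the VdU set and its blanks get fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.

If neither analog marks the DBP compartments, I'll review infection, timing, and staining and try again. If EdC stands well above background there, I'll keep it. If only VdU shows up and the A549 control stains, the project moves to VdU.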